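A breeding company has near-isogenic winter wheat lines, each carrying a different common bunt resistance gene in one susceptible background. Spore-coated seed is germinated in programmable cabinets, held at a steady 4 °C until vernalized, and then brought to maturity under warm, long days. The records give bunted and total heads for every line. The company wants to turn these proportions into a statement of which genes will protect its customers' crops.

Begin with how a head becomes bunted. The fungus enters the seedling and must reach and keep pace with the growing point, against the plant's defenses. Temperature affects both partners. The probability of a bunted head is therefore p(g, s, e), where g is the gene, s the spore batch, and e the environment.

Incidence, I = 100 × bunted heads / total heads, estimates 100p in the environment used. The company needs to know whether p(g, s, field) exceeds 0.10, but it has estimated p(g, s, cabinet).

Write the cabinet value as the field value plus d(g). After long, steady cold and indoor growth, d tends to be positive. A useful gene is wrongly rejected whenever d carries it across 0.10, and such rejections can outnumber the true failures. More plants only estimate the wrong quantity more precisely.

Checks cannot reveal d, because susceptible plants have little room to rise and strong resistance barely moves. Correlation cannot exclude it, because rankings can survive a shift. No single correction removes it, because it varies by gene. The field term must therefore be measured directly:

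1. Hold s fixed by treating all lines, with susceptible and resistant checks, from one local batch at about 0.75 g per 100 g of seed.
2. Set e by sowing outdoors in autumn soil at 5–10 °C. Use two or more randomized blocks, about 140 plants per plot, and two seasons.
3. Compute I, treating one bunted spikelet as a bunted head. Doubt passes if the susceptible check is under about 50%.
4. Reject genes repeatedly above 10%, retain those staying at or below it, and repeat unclear cases outdoors.
5. Flag cabinet-only failures as possibly environment-sensitive and pair them with other effective genes. Leave them undecided if the line cannot overwinter.

Evidence about d is limited, and cold is only its probable cause. Paired cabinet and field verdicts for every line will show where it matters for this inoculum.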